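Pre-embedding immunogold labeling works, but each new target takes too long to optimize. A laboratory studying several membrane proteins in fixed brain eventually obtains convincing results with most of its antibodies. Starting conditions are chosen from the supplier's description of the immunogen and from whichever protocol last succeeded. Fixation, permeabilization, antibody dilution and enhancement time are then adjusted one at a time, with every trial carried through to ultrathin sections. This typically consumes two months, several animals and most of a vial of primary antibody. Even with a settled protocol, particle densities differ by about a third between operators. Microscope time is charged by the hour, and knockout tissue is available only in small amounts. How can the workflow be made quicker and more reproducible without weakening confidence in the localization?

Move most of the optimization to the light microscope, test conditions in parallel, and cut ultrathin sections only from the best two. Enhanced gold is visible in vibratome sections, so most failures can be rejected within days. Two to three weeks per target is a reasonable aim.

Build a tissue bank from animals perfused with 4% formaldehyde containing 0, 0.05 or 0.2% glutaraldehyde, and store 50 µm sections in cryoprotectant at −20 °C. For each antibody, cross the three fixations with two permeabilizations (freeze-thaw or 0.05% saponin) and two concentrations (about 0.5 and 2 µg/ml). Twelve 200 µl wells consume just 3 µg of antibody. Screen with the actual gold conjugate, since fluorescence can flatter an antibody, and score the contrast between regions known to be rich and poor in the target. Treat the immunogen description as a hint, because it says little about accessibility after fixation and doesn't guarantee which side of the membrane will label. Permeabilize even for nominally extracellular epitopes, and inspect both sides on the first grids before setting counting rules.

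Calibrate enhancement once per reagent lot with a dependable reference antibody. Enhancement and sampling depth are the likeliest sources of operator variation, so standardize temperature, timing, water rinses and osmication (for example, 0.5% for 20 minutes), and sample at a fixed depth, such as 1 to 3 µm. Gold enhancement is worth trying if silver loss in osmium is erratic. To locate the variation, have two operators exchange half their sections before enhancement, then count the same images. Include a reference section in every run, and always process comparison groups together.

Spend knockout tissue only on the final protocol, alongside identically fixed wild type, and carry both through to EM. A second antibody against another epitope adds independent support, whereas omitting the primary tests only the detection reagents. Save microscope hours by acquiring systematic random fields or automated montages and counting them blind offline.

Finally, set a stopping rule. After two failed screens, change the antibody or method, using immunoperoxidase for sensitivity, or post-embedding or replica labeling for proteins buried in synaptic densities.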